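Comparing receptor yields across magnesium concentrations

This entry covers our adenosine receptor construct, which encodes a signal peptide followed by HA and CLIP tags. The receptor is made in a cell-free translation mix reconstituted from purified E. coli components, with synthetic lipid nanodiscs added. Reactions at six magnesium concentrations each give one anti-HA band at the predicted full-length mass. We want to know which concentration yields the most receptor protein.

Use ordinary anti-HA densitometry. In cells, a receptor tagged this way can mature through the secretory pathway into an N-glycosylated form that anti-HA misses, and totals then require anti-SNAP/CLIP. This purified translation mix has no secretory pathway or glycosylation machinery, so that form cannot arise, and tunicamycin would have nothing to inhibit.

1. Include a reaction without template, to confirm that the band is a translation product.
2. Heat equal reaction volumes in reducing sample buffer at 60–65 °C, because boiling can aggregate membrane proteins.
3. Run all samples on one gel with a dilution series of the strongest, so that you can confirm a linear response.
4. Stain the membrane for total protein. Every reaction contains the same mix, so this reveals uneven loading or transfer.
5. Probe with anti-HA and divide each background-subtracted band by its lane's stain signal to obtain relative yield.
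6. Choose the concentration with the highest yield across independent reactions, since individual reactions vary. Measure ligand binding separately if you also need to know how much is folded.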